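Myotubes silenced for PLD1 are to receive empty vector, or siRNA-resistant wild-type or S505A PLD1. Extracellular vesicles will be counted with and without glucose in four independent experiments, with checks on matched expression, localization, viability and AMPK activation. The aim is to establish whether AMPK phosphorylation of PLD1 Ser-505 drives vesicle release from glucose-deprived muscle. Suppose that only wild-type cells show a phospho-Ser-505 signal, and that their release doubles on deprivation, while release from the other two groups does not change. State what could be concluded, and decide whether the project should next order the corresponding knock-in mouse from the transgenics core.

Silencing removes the endogenous enzyme, and rescue by resistant wild-type PLD1 argues against an off-target explanation. Matched expression and localization rule out a mutant that is simply absent or misplaced. Comparable viability makes debris from dying cells an unlikely source of the extra particles, and comparable AMPK activation shows that all three groups sensed the deprivation.

The alanine substitution, however, can do more than prevent phosphorylation. It also removes a hydroxyl group that might matter to the enzyme's conformation or activity. A PLD1 that is abundant and correctly located but makes little phosphatidic acid would pass every listed check and behave just like empty vector, which is exactly the supposed result. The missing phospho-signal cannot separate these explanations, because the mutant lacks the antibody's target either way. Similar release in glucose would not separate them either, unless basal release demonstrably depended on PLD1.

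Glucose withdrawal also does more than activate AMPK. It changes other kinase pathways, so AMPK activation alongside Ser-505 phosphorylation does not establish that one causes the other.

The result would therefore show that PLD1 is needed for the deprivation response in these myotubes and that S505A cannot substitute for it. That is consistent with the proposed mechanism, but equally consistent with a need for active PLD1 regardless of phosphorylation. A knock-in mouse would carry the same ambiguity, at the cost of many months.

I would hold the order for two experiments in the existing cells. First, measure lipase activity by transphosphatidylation in all three groups, at baseline and after an AMPK-independent stimulus such as phorbol ester. If S505A is substantially impaired, find a substitution that preserves activity before making any animal. Second, deplete the AMPK catalytic subunits in wild-type rescued cells. If phosphorylation and induced release persist, revise the kinase hypothesis. If both fall and the mutant retains normal catalytic competence, order the mouse.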